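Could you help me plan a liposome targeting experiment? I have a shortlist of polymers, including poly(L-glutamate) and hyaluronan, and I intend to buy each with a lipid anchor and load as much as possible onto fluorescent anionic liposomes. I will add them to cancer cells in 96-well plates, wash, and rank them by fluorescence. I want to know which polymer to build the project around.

Rank each combination of polymer and attachment against bare liposomes, because your present screen could discard a good polymer. Densely end-grafted poly(L-glutamate) gives roughly tenfold less association than bare liposomes in one ovarian cancer line, and possibly others. Adsorbed over poly(L-arginine), it gives roughly tenfold more in that same line. Anchoring can also work well: lipid-anchored hyaluronan increases uptake in liver cancer cells rich in CD44, though not in those with little of it.

Add two preparations to your plate. Leave one uncoated, and coat the other with poly(L-arginine) followed by 100-residue poly(L-glutamate). Apply everything at 1 µg/mL lipid for 4 hours, then wash and read. Remove background using untreated cells and cell-free wells given particles, and adjust for each preparation's brightness.

Anything at or above bare needs no additional lipid. Retest anything far below it at 3, 10 and 20 times the dose to learn whether it can catch up, and keep it only if it is indispensable, responds proportionally and leaves cells viable. Order free poly(L-glutamate) and poly(L-arginine) now, and make the layered version your default poly(L-glutamate) candidate.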